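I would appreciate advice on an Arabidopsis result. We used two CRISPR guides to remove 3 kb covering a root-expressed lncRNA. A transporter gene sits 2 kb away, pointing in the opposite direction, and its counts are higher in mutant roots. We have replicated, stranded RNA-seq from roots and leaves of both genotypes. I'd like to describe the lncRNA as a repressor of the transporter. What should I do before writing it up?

First find out where the extra RNA begins. Your cut may have removed the end of an unannotated antisense transcript while sparing its promoter. That RNA could now enter even a divergent gene and inflate its counts.

1. Plot uniquely mapped root reads by strand through both flanking genes in both genotypes, scaled to show faint intergenic signal.
2. Locate actual wild-type starts and ends. Follow any transcript that keeps its start but loses its end, and see whether mutant coverage reaches the transporter.
3. Count each strand in shared windows, from promoter to first breakpoint and from second breakpoint to transporter, and test between genotypes. Divide reads by window kilobases and by millions of mapped reads to judge whether the extension could supply the gain.
4. Assemble mutant reads de novo, and confirm any transcript joining the junction to the transporter by strand-specific RT-PCR.
5. Examine leaves. If the surviving promoter is silent there, the extension should vanish.

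If you find an extension, report an allele effect and leave repression unresolved. Restoring a terminator would test causation. If good coverage shows none, you still need to separate RNA, transcription and DNA effects.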